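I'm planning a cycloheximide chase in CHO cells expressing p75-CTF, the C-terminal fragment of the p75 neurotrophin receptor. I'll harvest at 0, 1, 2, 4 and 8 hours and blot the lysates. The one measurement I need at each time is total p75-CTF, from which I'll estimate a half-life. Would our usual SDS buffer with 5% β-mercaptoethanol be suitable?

Yes. Buffer choice gets awkward when the Cys257-linked dimer must be preserved, because reductant-free p75-CTF lysates can smear and show little monomer. That is when you would start with 1% β-mercaptoethanol, which appears to remove the smear while leaving dimer. You are measuring only the total, so collapsing dimer into monomer helps you.

Load matched samples, normalize the fragment band for loading, express it relative to time zero and fit the decay. Prepare all five harvests in your usual 5% buffer, with identical heating.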